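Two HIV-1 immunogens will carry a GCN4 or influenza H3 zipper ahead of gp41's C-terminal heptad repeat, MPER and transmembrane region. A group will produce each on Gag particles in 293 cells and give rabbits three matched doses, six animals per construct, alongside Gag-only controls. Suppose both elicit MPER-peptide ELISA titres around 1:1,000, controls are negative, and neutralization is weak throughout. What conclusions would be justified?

The obvious reading is that both constructs elicit MPER-binding antibodies but little neutralizing activity, with no evident advantage for either zipper. The negative Gag-only controls tie the binding response to the gp41 constructs.

That reading would need revising if the zippers hid the MPER, so that it was never really presented to the immune system. However, each zipper lies at the far end of the heptad repeat, a few dozen residues from the MPER, and both constructs induce antibodies that recognize MPER peptide at about 1:1,000. Substantial masking fits neither the layout nor the result. Peptide binding does not establish a native conformation, but weak neutralization is no particular evidence of zipper-induced distortion, since neutralizing antibodies must also engage a briefly exposed epitope against the viral membrane.

The straightforward conclusion therefore holds. Both immunogens present immunogenic MPER sequence and give similar, modest binding titres, although six rabbits per group cannot exclude small differences. Neither induces strong neutralization under this regimen.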